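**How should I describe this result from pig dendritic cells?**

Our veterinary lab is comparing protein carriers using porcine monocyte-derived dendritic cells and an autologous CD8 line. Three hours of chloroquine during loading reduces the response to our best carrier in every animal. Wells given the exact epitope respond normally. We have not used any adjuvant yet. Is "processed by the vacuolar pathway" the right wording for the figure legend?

**Best answer:** For now, write "chloroquine-sensitive; impaired processing and reduced MHC-I availability were not distinguished." Chloroquine can reduce surface MHC-I without affecting a high-dose epitope control. That rests on sparse human data, but agreement among your pigs cannot exclude it.

Stain the restricting SLA class I molecule after identical exposure, subtract background, and divide drug by vehicle. Interpret only inhibitors that leave this ratio near one and the cells viable. Include epoxomicin and MG132, and name the pathway separately with and without LPS during loading, since TLR4 activation can bring the proteasome into play.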